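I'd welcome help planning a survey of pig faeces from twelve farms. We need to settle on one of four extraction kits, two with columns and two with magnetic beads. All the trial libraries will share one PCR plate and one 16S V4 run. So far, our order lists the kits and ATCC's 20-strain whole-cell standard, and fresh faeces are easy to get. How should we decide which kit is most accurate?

Run-to-run variation spoils many such comparisons, but you have dealt with that by amplifying and sequencing everything together.

What concerns me is that your order leaves one manufactured sample to define accuracy. A label describes what went into a product, which may differ from what a good method can get out. With no independent material beside it, you can't tell whose fault a discrepancy is.

For that standard, the gap can be large. *Bacillus* should make up about 6% of reads, yet can exceed 30% with otherwise dependable methods, pushing the remaining genera down. You couldn't predict this, as Gram-positives usually come out low, and the mechanism is unknown. The kit nearest the label could simply be the weakest at recovering *Bacillus*, and you would then use it on all twelve farms.

Because such a miss can be specific to the product, please add a whole-cell mock from another supplier, ideally one resembling a gut community. Run both through all four kits in duplicate or better, with blanks and split faeces from at least three individual pigs. A matching DNA standard will reveal downstream errors, though it can't separate a bad kit from an unusual cell preparation.

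Distrust a kit that fails both mocks while its rivals pass. If instead all four get one mock within about threefold and show the same gross distortion of the other, describe that distortion in your report and rank on the mock they recover.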